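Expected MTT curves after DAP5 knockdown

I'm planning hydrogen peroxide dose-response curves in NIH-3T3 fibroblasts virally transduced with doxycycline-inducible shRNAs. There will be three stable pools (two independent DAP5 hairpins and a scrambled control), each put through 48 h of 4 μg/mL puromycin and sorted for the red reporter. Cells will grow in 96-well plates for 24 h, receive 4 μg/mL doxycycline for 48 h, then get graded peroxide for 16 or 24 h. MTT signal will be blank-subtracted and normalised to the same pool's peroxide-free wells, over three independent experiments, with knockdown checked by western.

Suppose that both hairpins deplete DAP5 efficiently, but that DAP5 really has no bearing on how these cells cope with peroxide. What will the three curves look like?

I first wonder whether selection and sorting could leave the pools with different peroxide sensitivities before any knockdown. For that to shift a curve, one pool would need to pass through a narrow bottleneck or experience a distinct, lasting selection. Here all three come from the same line and get the same puromycin and sorting, with the hairpins uninduced. With ordinary transduction, each pool contains many independent integrants, so clonal quirks should average out, and the acute stress of sorting will have faded. A false DAP5 effect would also need both hairpin pools to drift the same way. I think that is unlikely.

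Next I consider cell number. Cells consume peroxide, so a sparser well receives more per cell, and normalising to peroxide-free wells would not remove that effect. If losing DAP5 slowed growth substantially, the knockdowns could look more sensitive for this reason alone. But the pools are seeded before induction, and the protein will take much of the 48 h to run down, leaving little time for numbers to diverge. I would expect a small difference at most, and a large one would show in the raw signal of the peroxide-free wells.

Doxycycline at 4 μg/mL can also affect mitochondrial translation and therefore metabolism. However, the scrambled pool receives the same exposure, so any effect should move all three curves together.

I therefore expect three essentially superimposed curves. Each will start at 100%, stay near that level at low peroxide, then fall, probably quite steeply, towards the blank, with IC50 values that agree within experimental scatter. The 24 h curves may sit somewhat to the left of the 16 h curves, and the midpoint may wander between experiments, but neither hairpin should separate consistently from the scrambled control.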